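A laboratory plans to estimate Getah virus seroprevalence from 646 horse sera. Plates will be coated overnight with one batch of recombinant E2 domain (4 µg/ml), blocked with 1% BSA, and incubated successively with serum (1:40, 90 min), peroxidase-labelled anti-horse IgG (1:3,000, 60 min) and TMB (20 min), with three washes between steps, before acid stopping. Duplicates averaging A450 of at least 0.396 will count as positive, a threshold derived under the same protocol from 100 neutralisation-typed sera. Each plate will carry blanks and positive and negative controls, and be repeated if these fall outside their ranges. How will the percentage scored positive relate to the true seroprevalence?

If your estimate turned out wrong despite acceptable controls, I would first look for absorbance shifts that the control wells missed, such as uneven washing, an edge effect or drift within the permitted range. A rough 10% shift would only reclassify sera reading between about 0.36 and 0.44. Even if a tenth of your sera lay there, a shift in one direction across every plate would move prevalence by about five points. With one antigen batch, fixed timings, duplicates and repetition of failed plates, shifts should mostly be modest and partly cancel, so a point or two is more plausible.

The other step those controls cannot see is the choice of the 100 reference sera. If these were only strong positives and unusually clean negatives, accuracy in the survey would be overstated. Many survey horses would need borderline readings for that to matter greatly, and nothing described suggests this. Crowding around 0.396 in your results would reveal it.

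Your percentage positive should therefore be a reasonable estimate of seroprevalence as defined by neutralisation, provided the reference groups separated well. The expected positive fraction is sensitivity × prevalence + (1 − specificity) × (1 − prevalence). For illustration, with both at 95%, a true 30% reads as 32%, while a true 5% reads as 9.5%. Run it as planned, and report both the raw figure and the corrected one, (positive fraction + specificity − 1)/(sensitivity + specificity − 1). Allow up to about four points either way for sampling, plus the uncertainty from the reference panel.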